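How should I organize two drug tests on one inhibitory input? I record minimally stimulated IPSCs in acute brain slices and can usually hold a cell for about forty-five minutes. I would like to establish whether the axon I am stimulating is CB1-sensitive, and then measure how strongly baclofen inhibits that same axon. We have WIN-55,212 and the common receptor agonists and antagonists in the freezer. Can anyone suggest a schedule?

Stop the WIN after 2 minutes, even if the response is still falling. The customary ten minutes or more washes out poorly, and reversal with an antagonist leaves receptors occupied. Classification only requires a detectable dip, and a brief exposure can reverse with plain washing, probably because little of this lipophilic drug builds up in the tissue.

1. Run submerged 300 µm slices at 10-12 ml/min and about 32 °C, with ionotropic glutamate receptors blocked. Stimulate just above threshold every 10 seconds for a 5-minute baseline.
2. Give 1 µM WIN for 2 minutes. Expect sensitive inputs to lose roughly 40%, with plenty of variation. Average the few sweeps covering the dip, failures included, and compare them with baseline windows of equal length.
3. Wash for about 5 minutes without a CB1 antagonist. The mean must settle back within its baseline range. If it does not, keep washing or abandon the cell.
4. Add 10 µM baclofen for 5 minutes and measure over minutes 3-5. With a potassium-based internal at −65 mV, an outward current of around 90 pA confirms delivery.
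5. Switch from baclofen to 5 µM CGP55845. Recovery argues against rundown.
6. To identify WIN-insensitive inputs positively, end with 10 µM arecaidine but-2-ynyl ester tosylate, an M2 agonist that roughly halves putative parvalbumin inputs.

Support for the washout is limited, so stick to this timing and flow. Run recovery pilots if you use slower flow, cooler or thicker slices, an interface chamber, or longer or repeated exposures. If those fail, move WIN to the end or screen with depolarization-induced suppression of inhibition.

A recovered amplitude does not prove that every receptor is free of drug, so add baclofen-first controls if receptor interactions matter. Use the dip only to label the input, since it probably understates maximal CB1 inhibition.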